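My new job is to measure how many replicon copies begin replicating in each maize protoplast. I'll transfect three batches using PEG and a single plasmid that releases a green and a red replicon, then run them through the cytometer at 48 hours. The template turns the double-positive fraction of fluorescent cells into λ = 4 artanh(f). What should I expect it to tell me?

That template treats a ratio I control at the input as though it held at the output. If I pin a parameter wrongly, the remaining one has to cover for it. Polymer physicists who assume that a film cannot slip on its coating get a handsome fit and a viscosity several times too low, because the extra speed has to be explained somehow.

I'm pinning the colour share, so λ would do the covering. If three founders per cell were split 20:80, only about 43% of fluorescent cells would show both colours, and I'd report fewer than two. I should expect a lower bound.

With linked DNA virus replicons in leaves, delivery is even but one colour can account for only 13–32% of founders. Nobody knows why, so for maize this is just a suspicion, and the double-positive fraction can't test it. I'll export green-only (G), red-only (R) and double-positive (B) counts for each batch. Adding ln(1 + B/R) for green to ln(1 + B/G) for red gives λ, and the green term over the total gives its share. If that share is near a half, the template should agree. Otherwise I'll use the joint estimate.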